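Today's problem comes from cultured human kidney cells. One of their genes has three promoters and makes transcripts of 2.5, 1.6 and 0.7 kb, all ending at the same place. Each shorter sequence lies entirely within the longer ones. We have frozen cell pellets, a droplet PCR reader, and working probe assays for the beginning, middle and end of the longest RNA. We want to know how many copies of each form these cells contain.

We identify a molecule by which regions turn up together in one droplet. Your instinct will be to make cDNA with random hexamers, but they copy one RNA into separate pieces, which scatter and look like short transcripts. Pooled reverse primers do the same. So remember this above all: make one continuous cDNA, using one gene-specific primer just downstream of the most 3′ amplicon.

Extract the RNA cold, pipetting gently without vortexing, and aim for an integrity number above 9. Degradation can cut your long counts severalfold. Reverse transcribe about 500 ng of DNase-treated RNA in a tube with that primer and SuperScript IV. Then run a dilution series until fewer than 20% of droplets are positive for anything.

Each 20 µL reaction takes 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 4 mM DTT, 900 nM of each primer and 250 nM of each probe. If two probes share a dye, use 250 and 500 nM. Generate droplets, seal and cycle.

Call the triple-positive fraction of all droplets f. Long molecules per droplet are about −ln(1 − f). Divide by droplet volume and correct for dilution. Middle-plus-end and end-only droplets report the shorter forms. If the long share drops on further dilution, suspect chance sharing.

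Could you reverse transcribe inside the droplets? With Poisson correction, that suits two-region tests of purified synthetic RNA, even around 9 kb. But either workflow can make whole RNA look broken, and labs disagree for unknown reasons, so check yours. Full-length DNA should give under about 6% partial patterns. Next, compare a full-length synthetic RNA's Poisson-corrected intact fraction with electrophoresis. Finally, knock down the long form and confirm that short counts hold steady.

Our recipe has support to nearly 3 kb, though its absolute conversion efficiency is unknown. It misses molecules lacking the priming site and verifies nothing beyond that site or the first assay.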